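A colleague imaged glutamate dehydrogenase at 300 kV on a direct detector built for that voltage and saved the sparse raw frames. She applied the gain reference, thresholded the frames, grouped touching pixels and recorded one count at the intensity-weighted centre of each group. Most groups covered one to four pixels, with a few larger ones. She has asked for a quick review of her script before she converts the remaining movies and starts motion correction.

How well a patch of charge reveals an electron's entry point depends on how the electron travelled through the sensor. When a detector designed for 300 kV is run at 120–200 kV, more electrons leave large patches, probably through backscattering. Their faint outlying charge pulls the centroid away from the entry point. Under those conditions, events of about five or more pixels are better placed at their brightest pixel, and better still recorded as one count shared evenly among their pixels.

These movies were taken at 300 kV, the voltage for which the sensor was made. Large events are a small minority there, and treating them separately would bring little benefit. Sharing out every event would actually make matters worse, because it discards the good sub-pixel positions of the compact ones.

Her script is therefore appropriate as written. She should keep one count at each centroid, convert the remaining movies and continue with motion correction, contrast transfer function estimation and refinement as usual.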